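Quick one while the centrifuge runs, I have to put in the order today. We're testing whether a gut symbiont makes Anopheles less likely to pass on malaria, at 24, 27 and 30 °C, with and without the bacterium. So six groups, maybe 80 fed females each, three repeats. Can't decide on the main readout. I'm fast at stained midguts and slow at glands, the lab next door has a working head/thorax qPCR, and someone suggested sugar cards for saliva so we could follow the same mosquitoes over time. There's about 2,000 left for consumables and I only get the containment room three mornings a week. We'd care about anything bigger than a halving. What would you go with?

I'd go with head/thorax qPCR prevalence. It is closer to transmission than oocysts, and you can freeze samples on your three mornings and run them later.

Watch the 30 °C groups, though. With falciparum in gambiae, most established infections can fail to reach the glands at that heat, so midguts would mislead and controls may be under 10% positive, too few to detect a halving. Your strains may differ, so pilot one control cage. If it's low, use 28 °C or treat 30 °C as exploratory.

- Take 20 females per cage at each of two times, giving 720 samples. Assuming falciparum, try about days 15 and 20 at 24 °C, 12 and 17 at 27 °C, and 10 and 14 at 30 °C, so you can distinguish delay from blocking.
- Make the later time primary. With 60 per group, you have roughly 80% power for a fall from 50% to 25%, though less with variation between feeds. Freeze all remaining survivors then as extras.
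- Stain 15 midguts per cage around day 7, and record deaths. Divide late qPCR prevalence by oocyst prevalence in each group to see where the effect arises.
- Order extraction reagents, master mix, probe and plates for about 900 reactions. At up to 2 per sample including extraction it fits, but that means a crude lysis or Chelex method, so check what works next door.

Skip the sugar cards, because they miss positives and need individual housing and frequent visits. If qPCR proves too expensive, use CSP ELISA.

Cut cleanly in front of the abdomen to avoid oocyst DNA, and keep the abdomens to confirm symbiont carriage.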